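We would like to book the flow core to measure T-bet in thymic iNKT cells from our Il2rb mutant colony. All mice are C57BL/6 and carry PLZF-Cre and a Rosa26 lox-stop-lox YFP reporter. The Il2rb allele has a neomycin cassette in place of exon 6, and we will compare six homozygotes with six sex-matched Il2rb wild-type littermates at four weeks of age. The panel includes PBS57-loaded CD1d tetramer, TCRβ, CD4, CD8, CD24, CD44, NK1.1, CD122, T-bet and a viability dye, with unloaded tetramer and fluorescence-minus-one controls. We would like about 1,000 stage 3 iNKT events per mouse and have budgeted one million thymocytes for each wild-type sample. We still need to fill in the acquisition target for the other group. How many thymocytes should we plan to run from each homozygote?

One million cells for 1,000 events assumes that stage 3 iNKT cells make up 0.1% of thymocytes, which seems reasonable for a young wild-type mouse. The homozygotes lack the receptor chain through which IL-15 supports T-bet expression, final maturation and survival, so I expect far fewer stage 3 cells per thymus. My first instinct is to multiply the target by ten or twenty.

However, the target depends on their frequency, and the rest of the thymus may change too. A neomycin replacement disrupts the gene throughout the animal, with PLZF-Cre here only switching on YFP. These mice therefore also lack the IL-2 signalling that regulatory T cells need, and are likely to be developing autoimmunity by four weeks. The resulting stress can remove most double-positive thymocytes, concentrating whatever mature cells remain. Stage 3 frequency could then be much closer to wild type than the absolute number suggests, and could vary widely with each animal's health. Waiting for older mice would ordinarily yield more mature iNKT cells, but here I would expect sicker animals and smaller thymi.

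Running more cells also helps only so far. A tenfold fall in frequency calls for ten million, whereas a hundredfold fall calls for a hundred million, probably more than a shrunken thymus holds. Nonspecific events accumulate along with real ones, although your unloaded tetramer should show when they dominate. Fortunately, one or two hundred clean events usually give a usable median for T-bet. Your CD4 and CD8 stains will reveal any double-positive loss, so the panel already covers that.

I would book for up to ten million thymocytes per homozygote, stopping sooner if you reach 1,000 stage 3 events or exhaust the sample. That is a booking allowance, since I am confident that absolute numbers will fall but quite unsure of the frequency. Run one four-week-old homozygote and a littermate first to confirm the figure before fixing the remaining sessions. Also count the total cells from every thymus, so that a preserved percentage in a shrunken organ is not read as normal development.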